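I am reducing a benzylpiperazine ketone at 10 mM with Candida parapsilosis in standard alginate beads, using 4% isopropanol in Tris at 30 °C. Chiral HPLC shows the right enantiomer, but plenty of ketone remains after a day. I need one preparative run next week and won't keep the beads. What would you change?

Change the gelling ion. Standard beads use calcium, but fresh zinc beads of this yeast can carry sluggish ketones substantially further, including amines like yours. Drip your slurry into chilled 2% w/v zinc chloride, cure for 12 hours, and wash three times with 50 mM Tris, pH 7.5. Despite zinc's toxic reputation, the practical penalty is faster activity loss on repeated reuse, which you won't face. Evidence is limited to one strain, so check conversion and enantiomeric excess against matched calcium beads over 24 hours before the preparative run.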